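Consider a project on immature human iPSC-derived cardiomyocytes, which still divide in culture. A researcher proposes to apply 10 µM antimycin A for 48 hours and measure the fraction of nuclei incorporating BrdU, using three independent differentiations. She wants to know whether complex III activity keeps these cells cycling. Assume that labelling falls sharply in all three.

**1. Would that consistency establish a role for complex III?**

No. Independent differentiations that share a vial never test the drug material. In rat cardiomyoblasts at 50 µM, some antimycin A lots cause arrest while others leave proliferation largely intact. Equivalence of lots is unsettled for her cells and dose, so she should not assume it.

**2. Would arrest at just 10 µM mean that her vial is unusual?**

It would not. Cell types differ, and material tolerated by rat cardiomyoblasts arrests HL-1 cardiomyocytes at that concentration. She can only learn whether her vial is unusual by comparing it with others in her own cells.

**3. How should she redesign the experiment?**

She should obtain several lots from different suppliers and split each differentiation among all of them and a vehicle control. Every well should receive the same medium, including the same batch of any serum. She should then report the BrdU-positive fraction lot by lot, without pooling, before attributing the fall to complex III.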